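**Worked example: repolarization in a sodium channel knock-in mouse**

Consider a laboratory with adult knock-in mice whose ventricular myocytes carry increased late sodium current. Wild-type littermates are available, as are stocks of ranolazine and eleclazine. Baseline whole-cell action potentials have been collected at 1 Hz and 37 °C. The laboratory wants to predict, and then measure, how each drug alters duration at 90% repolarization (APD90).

The most consequential decision is to treat the two drugs as different tools. Blocking inward current ought to shorten the action potential, but ranolazine has the opposite net effect in mouse myocytes. This occurs even though IKr, its best-known additional target, contributes almost nothing in these cells. Block of other potassium currents is a plausible but unproven explanation.

1. Write down separate expectations. APD90 should increase with 30 µM ranolazine and decrease with 10 µM eleclazine. Ranolazine is therefore unsuitable as a positive control for shortening.

2. Assign the main test to eleclazine, the more selective agent, and apply it to both genotypes. Wild-type cells also shorten, suggesting a role for basal late current, and their percentage response may resemble that of mutants.

3. Demonstrate block under voltage clamp. Every ten seconds, deliver a one-second step from −120 to −20 mV. Subtract the current that remains when N-methyl-D-glucamine replaces external sodium. Integrate from 350 to 800 ms, divide by cell capacitance, and compare values with and without drug.

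4. Record action potentials before and during exposure to the same concentrations. For each cell, calculate 100 × (drug APD90 − baseline APD90)/baseline APD90. Also calculate triangulation, APD90 − APD25, since an effect may appear only late in repolarization.

5. Follow vehicle-treated cells for an equal time to exclude drift.

6. Size the experiment from pilot recordings. Wild-type baselines on the order of 100 ms are reasonable, and eleclazine may reduce triangulation by roughly a fifth where late current is enhanced. Assign no magnitude to ranolazine beforehand.

If both compounds reduce late current while shifting APD90 in opposite directions, suspect additional actions of ranolazine. Its failure to shorten does not make late current unimportant.

Support for these predictions is modest, and other concentrations, faster pacing and intact hearts require separate testing. Human repolarization differs, and ranolazine shortens QTc in long QT syndrome type 3.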